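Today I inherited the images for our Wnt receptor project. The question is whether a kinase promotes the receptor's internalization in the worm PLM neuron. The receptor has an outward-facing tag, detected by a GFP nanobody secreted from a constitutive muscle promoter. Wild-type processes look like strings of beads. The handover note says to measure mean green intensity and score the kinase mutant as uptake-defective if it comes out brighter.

The constitutive promoter catches my eye: label is always available, so those beads could be endosomes full of still-fluorescent nanobody. If they supply most of the signal, an uptake defect could darken PLM, and the scoring rule would miss it.

I'll start by totaling bead and diffuse fluorescence in wild type, checking bead identity against RAB-7 and AP-2. Then I'll score total green and beads per micron separately in each genotype. Should both fall, with receptor expression and nanobody secretion unchanged, I'll suspect reduced internalization before claiming any loss from the surface.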